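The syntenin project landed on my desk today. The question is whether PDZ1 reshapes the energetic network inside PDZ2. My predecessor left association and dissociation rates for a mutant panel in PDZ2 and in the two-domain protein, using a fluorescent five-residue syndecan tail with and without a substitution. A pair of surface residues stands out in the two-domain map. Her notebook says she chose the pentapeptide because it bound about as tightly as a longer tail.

Matching affinity tells me little about matching couplings. That surface pair could go quiet with the longer tail, making the two maps more alike, and substituting a second pentapeptide position would not test that. So my first job is to order the longer native tail, with and without the same substitution. I'll rerun both residues and some uncoupled ones in each protein, subtracting PDZ2's couplings from the two-domain values at each length. There is too little precedent to guess the outcome. Only differences that remain beyond error with both tails get attributed to PDZ1.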